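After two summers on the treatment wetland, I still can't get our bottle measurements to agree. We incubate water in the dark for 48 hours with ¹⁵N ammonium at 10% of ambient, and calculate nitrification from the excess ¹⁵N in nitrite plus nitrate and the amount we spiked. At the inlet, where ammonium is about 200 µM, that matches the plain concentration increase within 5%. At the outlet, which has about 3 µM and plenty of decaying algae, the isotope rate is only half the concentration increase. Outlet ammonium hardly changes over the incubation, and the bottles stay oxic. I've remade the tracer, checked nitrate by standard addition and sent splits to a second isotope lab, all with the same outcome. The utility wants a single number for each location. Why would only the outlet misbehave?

Your outlet tracer is most likely being diluted by unlabeled ammonium from the decaying algae. Production balances consumption, so the concentration holds steady while the ¹⁵N fraction falls, and a calculation based on the initial spike underestimates nitrification. Regeneration of roughly 2 to 3 µM per day would halve the average enrichment of a 3 µM pool, yet barely touch the inlet's 200 µM.

To confirm it, measure ammonium ¹⁵N at the start and end, using frozen filtrate if you have any. I would expect the final excess to be about a fifth of the initial value. Then divide the excess ¹⁵N accumulated in nitrite plus nitrate by the incubation time and the ammonium's mean excess ¹⁵N fraction. For an exponential decline, that mean is (initial − final)/ln(initial/final).

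Next time, sample at 0, 3, 6, 12 and 24 hours, since the early points suffer least dilution. Ask the lab about volume first, as diffusion at 3 µM can take 0.5 to 1 L per sample.

For the utility, report the concentration increase at both locations, described as net nitrification in dark water incubations. It is unaffected by isotope dilution, so both summers remain usable. Mention that it excludes sediment and plant biofilms, which often do most of a wetland's nitrification.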